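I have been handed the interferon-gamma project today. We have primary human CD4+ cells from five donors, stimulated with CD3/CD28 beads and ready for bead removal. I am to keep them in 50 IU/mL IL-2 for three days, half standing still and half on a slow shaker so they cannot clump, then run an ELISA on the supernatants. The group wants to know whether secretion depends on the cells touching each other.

The ELISA alone could mislead me, because shaking may dim CD25 and ICAM-1 even with IL-2 present. Lower secretion might then reflect weaker activation. Reports are sparse and labs disagree, so I need my own baseline.

I will use matching plates and stain at 0, 48 and 72 hours, recording intensity across live singlets. For each donor and marker, I will compute log2(shaken / static), expecting values below zero. If I get them, I will describe any secretion gap as agitation, contact and activation acting together, and test contact separately with static LFA-1 blockade.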